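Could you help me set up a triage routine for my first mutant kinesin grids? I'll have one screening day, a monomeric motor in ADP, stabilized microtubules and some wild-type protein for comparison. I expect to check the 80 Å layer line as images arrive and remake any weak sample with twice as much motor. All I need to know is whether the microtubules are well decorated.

Hold off on doubling the motor. The line fades when bound heads are disordered as well as when they are scarce, and extra protein only addresses scarcity. The N255K mutant pairs a weak line with apparently normal decoration. That is just one qualitative example, so test your own motor as follows.

1. Image mutant, wild-type decorated and bare microtubules with matching settings.
2. Leave out damaged tubes, align the rest as segments, and sum the same number from each sample.
3. See where the mutant's density outside the wall falls between the controls. Give this the most weight, although head movement can reduce it too.
4. Centrifuge the mutant in your ADP buffer with and without microtubules. Pelleting only in their presence confirms binding in solution.

If the sum is thin but the motor pellets, work on how you make the grids. If both tests are poor, treat binding as the problem. If the sum resembles wild type, keep the sample at its present concentration, look for head or lattice disorder, and plan for modest resolution.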